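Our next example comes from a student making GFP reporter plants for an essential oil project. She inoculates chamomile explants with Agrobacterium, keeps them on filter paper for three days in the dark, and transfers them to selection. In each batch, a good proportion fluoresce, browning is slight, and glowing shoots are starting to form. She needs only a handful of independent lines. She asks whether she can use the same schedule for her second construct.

Fluorescence like this arises when Agrobacterium delivers its T-DNA during co-culture and the plant cells express the reporter. We usually end that contact after two or three days, before the bacteria overwhelm the explants.

When is that too soon? Recall the multiple bud clusters of Impatiens walleriana. After the usual interval they look healthy but show almost no GFP. There you would co-cultivate for six or seven days, using nearly dry filter paper to keep bacterial growth down.

But our student has chamomile, which does well at about three days, and her explants are already expressing. Nothing suggests that delivery is being cut short. Extra days would cost time and expose good tissue to more bacterial growth or drying.

So yes, she should keep her schedule. She co-cultivates for three days, transfers to her usual selection with an antibiotic to clear the bacteria, and roots the shoots. Then she checks for even fluorescence, confirms integration molecularly, and counts at most one independent line from each explant.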